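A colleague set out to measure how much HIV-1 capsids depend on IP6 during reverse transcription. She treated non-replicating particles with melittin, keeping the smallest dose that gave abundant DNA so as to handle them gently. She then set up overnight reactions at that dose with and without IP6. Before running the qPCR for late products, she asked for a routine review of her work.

The dose selection needs repeating. Gentle treatment can admit nucleotides yet leave cores stable without added IP6, possibly through retained membrane, so similar yields would not establish unusually sturdy capsids. The tentative danger zone is below about 2.5 µg/mL at 50 nM capsid protein, though the evidence is only qualitative. She should bracket 10 µg/mL with a series from 1 to 20, including and omitting IP6 throughout. The dose to keep is one where late copies with IP6 divided by those without reach a high plateau, with supplemented synthesis still robust.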